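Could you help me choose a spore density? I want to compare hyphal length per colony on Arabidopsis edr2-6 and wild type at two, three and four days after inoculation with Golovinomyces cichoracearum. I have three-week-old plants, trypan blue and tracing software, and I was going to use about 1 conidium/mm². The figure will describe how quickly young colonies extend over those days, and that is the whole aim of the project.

Stay with about 1 conidium/mm². Inoculate both genotypes together, check the density on agar-coated coverslips, and stain leaves on each of your three days.

Sparse, early sampling misleads when it is used to declare edr2-6 susceptible, because it misses the reduced sporulation seen a week after heavy inoculation. Your figure concerns early extension and makes no claim about final resistance. It requires assigning each hypha to one colony, which the overlap from a heavy dose would prevent. Trace well-separated colonies and compare their total hyphal lengths day by day.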